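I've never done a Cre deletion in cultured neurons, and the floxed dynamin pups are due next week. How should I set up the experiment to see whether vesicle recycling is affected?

I would split each homozygous floxed culture, infect half with lentiviral Cre and half with inactive Cre, and measure recycling with a pHluorin reporter at 14 to 21 days in vitro.

First check which genes are floxed. Dynamin 1 dominates in neurons, but dynamin 3 partly covers for it, so a single deletion gives a milder, activity-dependent defect than the double. Get the viruses and coated coverslips ready this week.

- Dissect hippocampus or cortex at P0 to P1, keeping pups separate until genotyped. Plate roughly 50,000 to 75,000 cells per 12 mm poly-D-lysine coverslip.
- Infect on day 3 or 4 with synapsin-driven Cre carrying a nuclear red tag, leaving green free for imaging. Try three doses in the first culture and keep the lowest that labels over 90% of neurons, since excess Cre is toxic.
- Add synaptophysin-pHluorin or vGlut1-pHluorin by virus, or by calcium phosphate transfection around day 7.
- Allow at least 10 to 14 days after Cre, because the protein outlasts the gene. Blot sister wells with isoform-specific and pan-dynamin antibodies.
- Stimulate with 100 and then 300 pulses at 10 Hz, in 10 µM CNQX and 50 µM AP5 to prevent recurrent firing. Image at 1 to 2 Hz for about two minutes afterwards, and finish with 50 mM ammonium chloride to reveal the total pool.

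Slower fluorescence decay suggests impaired retrieval, and a brief pH 5.5 wash distinguishes stranded surface protein from slow reacidification. Dynamin 1 loss alone can show up mainly during stimulation, so also compare trains with and without bafilomycin. Hold the temperature constant, as it strongly affects the kinetics.

Without a field stimulator, use FM dye or synaptotagmin 1 luminal antibody uptake in high potassium, although both give less kinetic detail.

Analyze at least three independent cultures blind, treating the culture as the replicate. If you find a defect, confirm it by re-expressing dynamin and testing Cre in wild-type neurons. If recycling looks normal, leftover protein may be enough to sustain it, even if a control such as transferrin uptake is blocked. How much dynamin suffices is uncertain, so add later time points and plot retrieval rate against residual protein before concluding that it is dispensable.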